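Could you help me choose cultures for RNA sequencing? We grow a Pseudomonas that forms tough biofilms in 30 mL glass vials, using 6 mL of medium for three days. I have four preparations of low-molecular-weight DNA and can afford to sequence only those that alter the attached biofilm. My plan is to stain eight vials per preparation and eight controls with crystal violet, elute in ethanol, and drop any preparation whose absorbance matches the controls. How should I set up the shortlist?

An absorbance reading counts only the dye that has dissolved. In robust Pseudomonas biofilms on glass, growth with low-molecular-weight DNA increases the dye that ethanol leaves behind, while the ethanol reading stays close to the control value. Your rule could therefore discard the very preparations you want to sequence. Eight replicates will not protect you, since all eight share the same bias in recovery.

Base the shortlist on two elutions of each vial.

1. Remove the culture and wash the vial three times with water.
2. Stain with 0.05% w/v crystal violet for 2 minutes, then wash three more times.
3. Add 5 mL of ethanol, shake gently for 1 hour, and read the eluate at 570 nm.
4. Drain the vials and keep them. Leftover purple is a warning, but a vial that looks clean may still hold dye.
5. Add 5 mL of 10% v/v acetic acid to every vial, controls included. Elute for 1 hour and read at 570 nm again. This step matters most, because it can uncover a roughly twofold difference in residual dye.
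6. Compare each preparation with the controls once for ethanol and once for acid. Keep the two sets of readings separate, because absorbance depends on the solvent.

A higher acid reading tells you that the ring retained more dye. The ring may be denser in cells, or the added DNA may lodge there and bind crystal violet itself. Count attached cells independently in parallel vials before you describe the sequenced cultures as having more attached cells.

Shortlist every preparation that differs from the controls in either fraction, including those that match in ethanol, and drop a preparation only when it matches in both.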